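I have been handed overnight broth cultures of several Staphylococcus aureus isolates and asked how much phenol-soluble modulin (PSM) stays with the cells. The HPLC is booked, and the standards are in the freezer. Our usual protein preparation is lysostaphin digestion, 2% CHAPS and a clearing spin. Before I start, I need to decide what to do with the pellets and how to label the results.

A quick lysate figure labelled "total" would probably understate even the surface pool. Lysing before CHAPS recovers less PSM than washing intact cells, perhaps because released proteins or lipids carry peptide into the debris. That explanation is untested, and the evidence is narrow, so I will check the loss on a split pellet. For the isolates, I will vortex intact cells in 2% CHAPS for 10 minutes, spin, and assay the wash. My label will be "extractable surface PSM", and I will make no claim about what is inside.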